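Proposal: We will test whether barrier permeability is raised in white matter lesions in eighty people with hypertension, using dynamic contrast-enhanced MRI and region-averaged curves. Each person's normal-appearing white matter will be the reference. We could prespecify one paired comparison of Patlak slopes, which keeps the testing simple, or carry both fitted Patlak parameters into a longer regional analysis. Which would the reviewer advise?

Review: The outcome is a product of two quantities, and the hypothesis concerns only one. A product tracks one factor faithfully while the other holds still, which is a lot to assume when comparing diseased tissue with healthy tissue.

Here the slope, PS, is roughly permeability multiplied by vessel surface area. Extra surface in lesions would be mistaken for barrier failure, and lost surface would conceal it. The intercept, plasma volume (vp), gives some information about the vessels, but it does not measure their surface. Lesions can contain fewer, wider vessels, with much plasma and little wall, so adjusting for vp may erase a real effect.

Take the second option. Tabulate PS and vp by region, and establish the direction of each difference yourselves, since reports on lesions and their rims conflict. Plot PS against vp to check that the regions overlap and follow roughly parallel straight lines. Then fit `mmrm(PS ~ region + vp + us(region | id), data = d)`, and repeat it without vp. Present both sets of contrasts with confidence intervals, alongside the vp effect. Please state in advance that the unadjusted contrast describes leakage per tissue volume, and that its disappearance after adjustment would not rule out leakier vessels.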